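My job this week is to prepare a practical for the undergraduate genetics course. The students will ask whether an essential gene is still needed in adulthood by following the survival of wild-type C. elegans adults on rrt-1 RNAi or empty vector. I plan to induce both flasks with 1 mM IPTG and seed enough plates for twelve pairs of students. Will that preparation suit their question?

I would drop to 0.25 mM if the class were comparing gcn-2 mutants with wild type, since full induction of this clone makes them die about equally early and hides the mutants' sensitivity. These students have a single genotype, though. They only need to see whether the RNAi shortens life, and at 1 mM it does so by a wide margin, which suits beginners scoring their first plates. The identically induced empty vector supplies their comparison. I'll prepare both flasks at 1 mM as planned.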